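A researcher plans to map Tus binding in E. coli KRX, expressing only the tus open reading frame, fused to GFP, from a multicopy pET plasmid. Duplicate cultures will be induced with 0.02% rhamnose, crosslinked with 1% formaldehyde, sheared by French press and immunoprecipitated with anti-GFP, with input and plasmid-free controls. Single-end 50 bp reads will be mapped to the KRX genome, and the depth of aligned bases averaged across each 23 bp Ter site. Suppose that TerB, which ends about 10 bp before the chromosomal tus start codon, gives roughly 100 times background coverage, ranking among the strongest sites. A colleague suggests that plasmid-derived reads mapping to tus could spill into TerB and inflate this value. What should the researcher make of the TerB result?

The colleague is right that the plasmid will contribute reads. It carries many copies of the tus open reading frame, and when reads are mapped to the KRX genome, those sequences will pile up over chromosomal tus, particularly in the input. The question is whether any of them can place aligned bases within TerB.

The sequence shared by plasmid and chromosome at this locus begins at the start codon. TerB lies upstream, beyond a gap of about 10 bp, and is absent from the plasmid. A read from within the plasmid's tus sequence therefore aligns entirely inside the gene. A read crossing the vector junction contains vector sequence where the chromosome has the gap and TerB, so it will normally be clipped near the start codon or fail to align. Chance matches might carry an alignment a few bases further, but would not take it across the gap and through a 23 bp site.

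Spillover could occur if reads were extended to fragment length, or if coverage were smoothed or counted in broad windows. Here, only aligned bases within the Ter site are averaged, so the neighbouring pile-up contributes essentially nothing. The input provides a direct view of this, since its plasmid-derived coverage should drop sharply at the start codon and be back at the chromosomal level over TerB.

Reads covering TerB must consequently come from the chromosome, and strong recovery there is what one expects of a high-affinity Tus site. The researcher should accept the roughly 100-fold signal as real Tus-GFP binding, and report TerB as one of the most strongly occupied sites under these expression conditions, with no correction for plasmid reads.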